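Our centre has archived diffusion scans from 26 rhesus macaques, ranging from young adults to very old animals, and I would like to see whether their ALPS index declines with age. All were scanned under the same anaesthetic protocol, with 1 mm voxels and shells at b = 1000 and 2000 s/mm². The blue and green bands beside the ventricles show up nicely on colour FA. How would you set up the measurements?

Your most important job is to keep left–right fibres out of the regions. Those bands can look clean and have normal FA while carrying enough transverse axons to push up Dxx. If such axons thin with age, the index will fall even without any perivascular change.

First confirm that x runs left–right, y front–back and z along the projection fibres, since monkeys are often positioned differently from people. Fit tensors using the lower shell and calculate λ2/λ3, the second eigenvalue over the third. Then make a duplicate colour map in which everything above 1.8 is black.

Treat 1.8 as a starting value. It rests on human data from a single scanner, so try it in a few animals, checking that known crossings disappear and coherent tracts survive. Lock it before examining age.

Have someone code the files. Viewing the two maps together, select the level of the lateral ventricle bodies with the clearest blue and green bands. Draw on the duplicate, placing one region per band on each side. The human size is 2 × 2 voxels at 2 mm, so see whether 2 × 2 of your smaller voxels fits within the bands. Relocate any region that contains black voxels or a lesion. Your upper shell also permits a search for secondary left–right peaks in fibre orientation distributions, as an untested extra.

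Calculate (Dxx,proj + Dxx,assoc) / (Dyy,proj + Dzz,assoc). Repeat the placement independently on the plain map, and publish both age slopes. Screened values should be lower and usually less scattered, and a flatter slope suggests that wiring may have contributed.

The screen overlooks sparse crossings and those shallower than roughly 50°. It also lowers the index partly by construction, because the two ratios are so alike, and may remove true perivascular signal. Neither slope establishes a change in glymphatic clearance.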